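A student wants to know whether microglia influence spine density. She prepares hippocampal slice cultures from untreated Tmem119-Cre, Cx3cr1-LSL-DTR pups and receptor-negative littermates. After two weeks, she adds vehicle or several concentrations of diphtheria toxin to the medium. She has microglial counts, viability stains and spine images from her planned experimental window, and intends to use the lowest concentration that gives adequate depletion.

Question 1. The toxin is added to cultured slices. What does that mean for the cells it can kill?

Answer. Only cells in the dish are exposed. When this cross is injected systemically, lung interstitial macrophages matter because they express both Tmem119 and Cx3cr1 in adults and die at roughly a tenth of the dose that reduces microglia. Such experiments need tissues chosen from body-wide expression data, low doses and early harvests. Here the donors never received toxin and the cultures contain no lung, so peripheral depletion cannot explain a result. Her ordinary titration is appropriate.

Question 2. How should she choose the concentration?

Answer. She should first define how much depletion her question requires. Next, she should express microglial counts per tissue volume in matched regions and average the slices from each pup within each condition. At each concentration, fractional depletion equals one minus the treated density divided by the vehicle density. She should then examine viability and tissue structure, using toxin-treated, receptor-negative slices to detect damage unrelated to the receptor. Finally, she should take the lowest concentration that meets her target throughout the experimental window without general injury. Doses per mouse do not convert into concentrations in medium, so her own curve decides.

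Question 3. How should she test the effect on spines, and what may she conclude?

Answer. She should count spines per unit length of dendrite while blind to treatment, calculate the toxin-minus-vehicle difference for each pup, and compare those differences between genotypes. The pup is the independent replicate. A change confined to receptor-bearing slices supports an effect of microglial ablation in these cultures, which includes any local response to dying cells. She can proceed without lung counts or a lung-depletion control group. Those would become relevant if she later injected living mice.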